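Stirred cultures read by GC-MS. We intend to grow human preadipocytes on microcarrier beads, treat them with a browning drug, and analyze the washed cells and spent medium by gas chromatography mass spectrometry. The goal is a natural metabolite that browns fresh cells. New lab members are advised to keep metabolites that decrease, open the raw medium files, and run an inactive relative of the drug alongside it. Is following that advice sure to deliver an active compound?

No. It avoids two ways of discarding an active compound, but the link between drug specificity and activity rests on a single metabolite, so it gives you a testing order with no guarantee. In cultured human preadipocytes, a metabolite can fall inside treated cells, rise in the medium below the usual intensity threshold, and still cause browning when added. GC-MS also measures pool sizes and filters weak peaks, so the same precautions apply.

1. Choose a related drug, ideally with the same known target, and confirm that it does not brown the cells. This extra group can cut more than a dozen candidates to one or a few.
2. Sample cells and medium at baseline and after 24 hours with vehicle, active drug or relative. Use six independent cultures per group, because repeat draws from one flask are not biological replicates.
3. Control the false discovery rate, then remove medium ingredients and changes that occur in medium alone. These say nothing about the cells' response.
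4. Prioritize metabolites changed in either direction by the active drug but not by its relative (Tukey test, p < 0.05). This step matters most. A cellular pool is the balance of synthesis, uptake, consumption and export, so a fall does not show that less is being made.
5. Extract each candidate's characteristic ions at its retention time from the raw medium files, including signals below the threshold. The processed table omits weak but real peaks, so a blank entry is no reason for rejection.
6. Titrate each candidate onto fresh cells, scoring browning against vehicle and a positive control, and measure viability. Addition tests activity directly, however the compound reached the medium.

Book enough flasks for all four groups, and buy the drug-specific candidates first, including those that fall inside the cells.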